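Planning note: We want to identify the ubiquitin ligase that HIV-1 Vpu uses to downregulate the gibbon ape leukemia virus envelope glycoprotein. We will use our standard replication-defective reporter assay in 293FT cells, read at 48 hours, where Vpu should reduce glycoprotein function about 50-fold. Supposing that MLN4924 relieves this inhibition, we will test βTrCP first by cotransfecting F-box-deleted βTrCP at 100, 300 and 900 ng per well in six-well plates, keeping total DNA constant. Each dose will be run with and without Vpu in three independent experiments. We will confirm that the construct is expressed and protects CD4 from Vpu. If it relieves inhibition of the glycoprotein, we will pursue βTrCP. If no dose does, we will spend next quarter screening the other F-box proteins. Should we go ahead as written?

Is βTrCP the right first candidate? Yes, because phosphorylated Vpu binds it directly. Relief by MLN4924 would implicate a cullin-RING ligase, although not specifically one using an F-box protein.

Could I be fooled by a failed construct, or by its general effects on the reporter? The expression check and CD4 protection address the first, while constant DNA and matched wells without Vpu address the second.

Could βTrCP's two paralogs cover for each other? In principle, the truncated protein occupies the site on Vpu that both use, so it should block both. That holds only if it outcompetes them for nearly all the relevant Vpu.

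Does CD4 protection prove that it does? Here I hesitate. It shows enough inhibition to spare CD4, but I have no measurement showing that the glycoprotein has the same threshold. A 50-fold effect might need only a little active Vpu, or a pool that the competitor reaches poorly. Even 900 ng could then protect CD4 while leaving the glycoprotein suppressed. Every control would pass, and I would spend a quarter screening after discarding the right ligase.

How can I cheaply avoid relying on that competition? I can deplete the endogenous proteins, which takes weeks at most. Both βTrCP1 and βTrCP2 must go together, since either might suffice. Incomplete knockdown could leave the same ambiguity, so a negative result would need more complete removal.

Would I go ahead, then? I would run the titration as written but change the decision rule. If it fails to rescue, I would deplete both paralogs and repeat the assay with and without Vpu, moving to verified, acute double CRISPR disruption if knockdown is negative. Only persistent inhibition after that would justify the screen. I expect βTrCP to be responsible, with moderate confidence, and am less sure that the dominant negative alone will reveal it.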